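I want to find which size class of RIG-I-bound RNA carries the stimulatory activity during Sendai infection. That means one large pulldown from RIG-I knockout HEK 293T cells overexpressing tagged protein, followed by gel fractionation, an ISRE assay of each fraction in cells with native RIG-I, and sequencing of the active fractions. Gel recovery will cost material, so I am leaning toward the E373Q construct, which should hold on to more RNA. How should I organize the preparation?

I should make the large preparation with wild-type RIG-I. E373Q gives around three times the RNA, but that RNA fails to induce the reporter at a dose where wild type's clearly does. Since activity decides which fractions I sequence, I could spend the whole preparation chasing a signal that was near background before I even loaded the gel.

Host RNA probably fills the mutant in place of viral RNA, although its constitutive signaling could also curb infection, and dilution may play a part. I therefore can't assume that the usual amount of ligand is hidden in there, waiting to be purified.

Before scaling up, I'll run a small pilot, including the mutant to learn what it captures.

1. I'll pull down wild type, E373Q and GFP, saving inputs and measuring recovered protein and RNA.
2. I'll put 250 ng of each RNA onto 2.5×10^5 reporter cells per well by transfection in a 24-well plate. At 24 hours, the GFP sample will set my baseline.
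3. I'll dilute the wild-type material stepwise, making each dose up to 250 ng with uninfected-cell RNA. If it still works when diluted by the yield ratio, about one in three, while the mutant material is silent, extra bulk alone can't explain the loss. The series also gives me a rough idea of how much gel loss I can afford.
4. I'll add mutant RNA to a fixed amount of wild-type RNA and compare it with adding uninfected-cell RNA, to detect reporter inhibition.
5. I'll quantify Sendai RNA by RT-qPCR in inputs and, per unit of protein, in pulldowns. A depleted mutant input would point to suppressed infection. Similar inputs with a depleted pulldown would show reduced capture. Similar capture would leave dilution, inhibition or inactive viral species.

Once the pilot confirms its activity, the wild-type pulldown goes forward to the gel and the sequencer.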